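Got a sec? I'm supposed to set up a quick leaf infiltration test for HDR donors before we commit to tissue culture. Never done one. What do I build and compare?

I'd use Nicotiana benthamiana and a luciferase donor that only lights up after correct insertion. Pick a gene well expressed in leaves, and build a Cas9 construct with a guide cutting near its stop codon. For the donor, put promoterless luciferase, without its start codon, in frame between 500 to 800 bp arms. Remove the native stop and the guide site, and include an intron in luciferase to prevent bacterial expression.

A good first test is three matched donors: plain, U6 promoter outside the left arm reading forward, and U6 outside the right arm reading backward. Flank each whole module with guide sites to release it. Build both U6 versions, since one end can boost knock-in while the other does nothing, and the better end may vary by locus. A geminiviral replicon is also worth comparing.

Compare each donor with and without the guide, since the difference is your readout. Include constitutive 35S luciferase on a separate leaf as a positive control, and 35S Renilla in every mix for normalization.

Resuspend Agrobacterium in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone, at OD600 around 0.3 per strain, keeping the total constant. After two hours, infiltrate four- to five-week-old plants. Use at least six plants, pair treatments on the same leaf, and repeat on three days. Run dual-luciferase assays on leaf discs at two to five days.

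Expect weak signals. Check for indels to confirm cutting, and sequence both junctions using genomic primers outside the arms.

This ranks donor designs but won't predict stable frequencies. To test your actual crop donor, use that crop's protoplasts, since the arms must match the genome.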